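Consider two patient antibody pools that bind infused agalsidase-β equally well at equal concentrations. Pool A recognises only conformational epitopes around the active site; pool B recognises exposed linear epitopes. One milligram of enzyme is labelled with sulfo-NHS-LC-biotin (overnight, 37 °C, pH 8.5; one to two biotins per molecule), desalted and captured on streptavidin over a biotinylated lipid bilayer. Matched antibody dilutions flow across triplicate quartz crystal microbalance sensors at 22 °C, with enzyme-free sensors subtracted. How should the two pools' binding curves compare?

I start from the fact that the pools bind the infused enzyme equally, so their curves should match if the protein on the sensor is still in that form. What could have changed it?

The biotin might cover an epitope or disturb the active site. But with only one or two labels distributed among many lysines, most molecules should keep any given epitope. Labelling would have to concentrate at a critical position to separate the pools substantially, so I'd expect a small effect from this.

The labelling conditions worry me much more. Agalsidase-β is α-galactosidase A, a lysosomal enzyme that is stable in mild acid and unstable at neutral or alkaline pH. Even at plasma pH and 37 °C, it loses activity over minutes to hours. Overnight at pH 8.5 and 37 °C is considerably harsher, and I'd expect most of it to unfold, with some aggregation. Desalting and cooling to 22 °C are unlikely to restore it. Even losing half the native molecules would visibly reduce pool A's signal, and the loss here is probably greater.

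Would the controls warn me? Unfolded enzyme still carries biotin, binds streptavidin and adds mass, so loading could look normal. Subtracting enzyme-free sensors says nothing about folding. Meanwhile, pool B's linear epitopes should largely survive.

I therefore expect pool B to give a clear concentration-dependent response and pool A a much lower one, possibly near background. Any surviving native enzyme could bind A with normal affinity but a low plateau. The difference would be a preparation artefact. I'd instead label for roughly one to two hours on ice near pH 7, adjusting the reagent excess, then promptly exchange into buffer around pH 6. After confirming that specific activity matches untreated enzyme and survives the running buffer, I'd expect similar curves.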